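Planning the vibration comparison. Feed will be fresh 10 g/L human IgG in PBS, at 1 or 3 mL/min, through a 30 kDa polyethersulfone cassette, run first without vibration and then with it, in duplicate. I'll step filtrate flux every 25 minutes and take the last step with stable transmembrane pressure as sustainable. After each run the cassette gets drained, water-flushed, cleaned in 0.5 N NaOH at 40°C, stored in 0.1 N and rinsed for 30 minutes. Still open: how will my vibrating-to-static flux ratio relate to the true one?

Let's write the ratio on the board and ask what could move its top and bottom differently. The static run always comes first, so we might worry that the vibrating run inherits a changed membrane. Leftover protein would lower its permeability, while caustic damage might raise it. However, warm 0.5 N NaOH removes IgG deposits well, and polyethersulfone tolerates it over far more cycles than we need.

How much change would matter? We are finding the flux at which pressure stops being stable, and that is set mainly by how quickly protein is carried away from the membrane. A permeability shift of, say, 10–20% would change the pressure needed at each step but barely move that threshold. We would need heavy blockage or lost retention to distort it. Checking buffer permeability before each run and protein in the filtrate would reveal either.

Then we have the steps themselves. Each threshold lies between the last stable step and the first unstable one, so both readings tend to be a little low. Those errors partly cancel, although equal increments cost the smaller static value proportionally more. We can bracket the ratio by dividing the last stable vibrating flux by the first unstable static flux, and the first unstable vibrating flux by the last stable static flux. A 25-minute hold can also miss slow drift, especially when little retentate is leaving, so a longer hold at the chosen flux is worthwhile before we rely on it for hours of operation.

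We should therefore expect the measured ratio to be close to the true one at each feed rate, within the resolution of the steps, with no important bias from reusing the cassette. We should report the 1 and 3 mL/min ratios separately, because feed rate affects mass transfer and caps how much filtrate we can draw.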